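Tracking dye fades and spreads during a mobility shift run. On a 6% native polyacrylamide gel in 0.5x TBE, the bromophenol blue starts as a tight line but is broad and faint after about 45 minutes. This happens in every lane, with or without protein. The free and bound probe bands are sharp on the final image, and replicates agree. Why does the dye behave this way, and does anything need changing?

This is ordinary diffusion, and nothing needs changing. Sharp probe bands and matching replicates show that the gel is running well.

Bromophenol blue is a small molecule, about 670 Da, and a 6% gel does little to restrain it. As it spreads, the same amount of colour occupies a larger area and looks fainter. Your probe and complex are much larger and diffuse far more slowly, so they stay tight over the same 45 minutes.

The dye looks sharper in SDS-PAGE because the discontinuous buffer system creates a moving ion boundary that keeps concentrating it. With 0.5x TBE in both gel and tank, there is no such boundary. Any warming during the run speeds the spreading a little more.

If the dye becomes hard to follow, run for a fixed time at your usual voltage, or hold white paper behind the plates and use the centre of the blue zone. You can also put stronger dye in a spare outside lane. I would avoid adding more to the binding reactions, since it can disturb some complexes and add background in fluorescence scans.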